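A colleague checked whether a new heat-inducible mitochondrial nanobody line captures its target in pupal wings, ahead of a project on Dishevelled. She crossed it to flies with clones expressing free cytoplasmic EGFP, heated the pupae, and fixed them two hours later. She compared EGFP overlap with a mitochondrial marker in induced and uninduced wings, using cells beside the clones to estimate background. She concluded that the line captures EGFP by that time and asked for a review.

Her conclusion stands. Immediate sampling and distant reference cells become necessary when the captured protein is a junctional scaffold, whose sudden loss can briefly free partners, override an untagged pool and disturb neighboring cells. Her target is free EGFP, which holds no junctional complex together, so moving it gives no such disturbance to pass on. Adjacent cells are a suitable background, and one fixation answers her question. She should summarize mitochondrial overlap per wing, report it beside the uninduced values, and proceed with the line.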